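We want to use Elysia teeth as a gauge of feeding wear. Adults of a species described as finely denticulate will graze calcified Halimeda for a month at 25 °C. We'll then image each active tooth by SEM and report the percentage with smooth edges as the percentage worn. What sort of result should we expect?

Your measure infers a change from the final state alone, assuming that every part started out alike. If repeated parts already differ before use, that variation gets credited to whatever happened to them afterwards.

Any tooth that came into service smooth would count as worn, inflating your estimate of abrasion. I can't predict the percentage, and even a high one wouldn't demonstrate wear. Both edge types can occur within one Elysia radula, and they needn't follow age: an already used descending tooth can have denticles when the active tooth has none. Observations are few, and wear has been suggested without being tested.

Make a map of each radula instead. With the specimen on its side, image all accessible, fully formed teeth in both limbs, noting their distance in teeth from the active one. Tilt before calling an edge smooth, and class broken or fouled edges as unscorable. Then compare several adults. Consistently denticulate unused teeth followed by smooth used ones would support wear. Smooth, fully formed unused teeth can't be blamed on feeding. If the states are scattered, report that with the cause left open, and don't rely on a smooth edge to diagnose either wear or species.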